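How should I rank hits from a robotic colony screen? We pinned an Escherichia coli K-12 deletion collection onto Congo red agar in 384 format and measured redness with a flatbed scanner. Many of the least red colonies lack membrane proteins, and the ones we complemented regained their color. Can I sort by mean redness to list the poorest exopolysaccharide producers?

That ranking could partly reflect dye sensitivity. Routine Congo red doses can inhibit envelope mutants, leaving thin, pale colonies despite normal exopolysaccharide, and complementation rescues this too. Its extent in your collection needs testing.

Plate dilutions of each hit and the parent with and without dye, then compare their ratios of viable counts (with dye divided by without). Separately stain with calcofluor white and trypan blue at doses allowing comparable growth, checking that both distinguish your parent from a nonproducer. Keep hits that stain weakly with both. Poor survival with otherwise normal staining indicates dye sensitivity.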